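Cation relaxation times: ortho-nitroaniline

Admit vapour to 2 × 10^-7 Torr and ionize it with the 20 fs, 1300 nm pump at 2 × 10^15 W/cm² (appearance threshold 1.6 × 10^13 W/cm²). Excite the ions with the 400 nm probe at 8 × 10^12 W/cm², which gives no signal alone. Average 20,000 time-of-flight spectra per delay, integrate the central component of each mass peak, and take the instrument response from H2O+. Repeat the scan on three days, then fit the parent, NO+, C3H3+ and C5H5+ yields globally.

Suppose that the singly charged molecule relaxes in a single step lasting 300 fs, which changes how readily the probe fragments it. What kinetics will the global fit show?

A single 300 fs step would give one exponential, convolved with the instrument response, provided every signal came from the singly charged molecule. Your pump, however, is 125 times the appearance threshold. A second ionization plausibly sets in at roughly 10^14 W/cm², so the centre of the focus will contain multiply charged ions and hot fragments, surrounded by a shell of monocations.

That shell is large and should supply most of the surviving parent. But NO+, C3H3+ and C5H5+ come from extensive fragmentation, which the intense core favours, so even a modest share of the volume can supply much of their signal. The probe can excite their precursors as these rearrange and dissociate on their own timescales. Having no probe-only signal does not exclude this.

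Integrating the central component helps by rejecting energetic Coulomb-explosion fragments, but it does not select the original charge state. Ions ejected perpendicular to the flight axis can arrive at the peak centre, as can slow products of sequential dissociation. Three days of scans would reproduce this mixture faithfully.

I therefore expect the fit to show several apparent components, or a compromise time constant with channel-dependent residuals, despite the single underlying step. The parent should lie closest to 300 fs, while the fragments carry extra contributions whose times cannot be predicted from these details. Before assigning those to successive monocation relaxations, repeat at roughly 2 to 5 × 10^13 W/cm², check that dication peaks and Coulomb wings disappear, and fit the parent separately. Monocation relaxation should persist as the other components fade.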